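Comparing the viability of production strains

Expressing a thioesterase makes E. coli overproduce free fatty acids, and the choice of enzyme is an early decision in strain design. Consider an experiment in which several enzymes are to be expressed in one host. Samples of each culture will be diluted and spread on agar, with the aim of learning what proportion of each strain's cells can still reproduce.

Thioesterase activity reduces the number of culturable cells, and measuring that loss requires a complete colony count. The customary overnight reading can come too soon. Some producers have been reported to form new colonies for about five days, although the same host with another enzyme finishes in two nights.

These times apply to the following procedure. Spread the cells on antibiotic-free LB, incubate for one night at 37°C, and mark the colonies. Transfer the plates to room temperature, guard them against drying, and keep a blank beside them to detect contamination. Recount on days two and five, and stop only when each strain's total is stable. To correct for culture density, calculate the following for every strain and an inactive-enzyme control:

Culturable fraction = final colony-forming units per mL ÷ flow cytometry events per mL

Speed of appearance does not predict this fraction. A slow strain can exceed a fast one by nearly an order of magnitude, or both can be down at a few percent. SYTOX Green staining cannot supply it either, because the stain agrees with plating when the enzymes are inactive but gives higher values in producers. Rank the enzymes by the fractions obtained from the final counts.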